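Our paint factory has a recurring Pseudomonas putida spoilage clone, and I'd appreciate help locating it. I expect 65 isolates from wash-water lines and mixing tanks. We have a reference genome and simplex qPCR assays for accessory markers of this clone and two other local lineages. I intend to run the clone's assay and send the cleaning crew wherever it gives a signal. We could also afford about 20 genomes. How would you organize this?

Use those genomes on isolates that qPCR leaves unassigned. In a persistent meat-plant clone of Listeria monocytogenes, near-identical members differ in carrying the typing target lmo1118, and those without it test negative. Weak signals in simplex Listeria typing can also point to the wrong complex. Whether your Pseudomonas marker varies is unsettled, so assume neither that it does nor that it is stable.

1. Run the clone's assay in duplicate with consistent DNA input. Accept only clear positives, setting your cutoff with known target and nontarget isolates, since the Listeria value belongs to different assays.

2. Test weak and negative isolates for your other two lineages. Each clear assignment saves a genome.

3. Check the species of the remainder, then sequence the unassigned P. putida and compare them with your reference. If there are more than 20, begin with locations that have no clear positive for the clone.

4. Search any qPCR-negative clone member's genome for the marker, to distinguish an absent target from a failed reaction.

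Send the crew to every location with a clear positive or a genome match, and keep locations with unresolved isolates on the candidate list.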